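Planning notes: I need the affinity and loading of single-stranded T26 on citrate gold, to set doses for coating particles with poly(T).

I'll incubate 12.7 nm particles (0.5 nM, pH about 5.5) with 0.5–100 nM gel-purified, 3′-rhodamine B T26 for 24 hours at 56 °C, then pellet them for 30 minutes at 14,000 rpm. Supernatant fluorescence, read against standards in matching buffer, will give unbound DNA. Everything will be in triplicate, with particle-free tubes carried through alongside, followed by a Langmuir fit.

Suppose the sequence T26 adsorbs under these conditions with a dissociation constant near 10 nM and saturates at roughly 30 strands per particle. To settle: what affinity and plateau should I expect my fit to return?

Depletion measures the binding of whatever carries the fluorescence, which here is the whole dye–DNA conjugate. If the dye were inert, 0.5 nM particles would offer 15 nM of sites, loading would reach about 27 strands per particle at the top dose, and a fit against free DNA would return about 10 nM and 30 strands.

Can I treat one dye on 26 nucleotides as inert? Probably not on this surface. Thymine is the weakest of the bases at binding gold, and the backbone is repelled by the citrate layer, so the strand's net binding energy is modest for its length. Rhodamine B has a large, positively charged aromatic core and adsorbs to citrate gold by itself. Roughly 1.5 kcal/mol of extra binding energy would lower the dissociation constant tenfold. Strands anchored through the dye could also occupy less surface each, raising the plateau. Triplicates, standards and particle-free tubes all use the same conjugate, so none would reveal this.

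I therefore expect an apparent dissociation constant below 10 nM, possibly far below, and a plateau that may exceed 30. I can't predict the size of either shift, and shouldn't use these values to dose unlabelled poly(T).

I'll run the isotherm with unmodified T26 and measure the supernatant with a single-stranded DNA stain added after pelleting, or use a phosphorus-32 label if the lowest points need more sensitivity. That fit will set the coating doses.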